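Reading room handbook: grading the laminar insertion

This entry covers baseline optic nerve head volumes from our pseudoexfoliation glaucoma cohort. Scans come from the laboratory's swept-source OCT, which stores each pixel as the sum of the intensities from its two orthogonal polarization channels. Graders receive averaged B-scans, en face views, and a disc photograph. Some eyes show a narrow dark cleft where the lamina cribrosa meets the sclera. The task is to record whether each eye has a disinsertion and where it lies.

OCT brightness depends on polarization when an instrument detects only the component matching its reference beam. On such instruments, birefringent sclera can darken an intact insertion. Our pixels already represent |E1|² + |E2|², the total across both channels, so light shifted between them is still counted. That artifact is therefore absent, and routine grading applies.

1. Confirm that the peripheral lamina is visible. Mark sectors with inadequate signal as ungradable, because poor penetration says nothing about tissue continuity.
2. Trace each cleft through adjacent B-scans, because a dark patch confined to one slice may be noise.
3. Inspect the overlying tissue and the photograph for vessels or other shadowing structures, because summing channels cannot recover blocked light.
4. Find the cleft en face, since a true separation should occupy the same location in both views.
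5. Record a cleft that meets these checks and the cohort's size criteria as a disinsertion, with its clock hour. No additional scan or birefringence caveat is needed.
6. State the instrument and detection mode, so that readers know how the images were formed.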